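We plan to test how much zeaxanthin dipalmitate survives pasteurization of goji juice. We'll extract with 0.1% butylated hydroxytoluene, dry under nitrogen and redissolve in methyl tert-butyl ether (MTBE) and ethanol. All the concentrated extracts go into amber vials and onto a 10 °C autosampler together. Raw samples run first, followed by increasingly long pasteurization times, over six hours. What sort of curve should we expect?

Most people would worry about the pigment oxidizing while it waits, but your antioxidant already provides for that. I'm more interested in the unequal periods of chilling, after which you treat every extract as fresh. Components of a mixture respond differently to temperature, so a routine precaution can withdraw one of them from measurement. People who heat raw plant digests to stop an enzyme meet this problem: certain soluble sugars lose much of their signal, probably by precipitating with attached proteins.

Your precaution is the cold tray, and the longest-pasteurized samples sit there longest. Expect a smooth, persuasive decline even if pasteurization does nothing. You would be charging the process with a loss that occurred inside the instrument.

This very apolar ester loses something like a tenth of its signal every hour at 10 °C, even with MTBE present, so your last samples could read about half their true value. It probably crystallizes, which neither antioxidant nor amber glass prevents. Set the tray to 20 °C, where it is stable, and keep the butylated hydroxytoluene. Dissolve each residue just before the batch in one volume of MTBE, then add two of ethanol. Before running the series, inject your strongest extract hourly for six hours and check that the area holds.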